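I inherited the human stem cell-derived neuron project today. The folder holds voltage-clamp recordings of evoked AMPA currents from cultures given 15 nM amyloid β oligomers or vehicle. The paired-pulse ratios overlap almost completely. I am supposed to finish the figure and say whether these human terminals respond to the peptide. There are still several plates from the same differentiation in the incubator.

These ratios were all read through AMPA receptors, so their overlap cannot tell me that release was spared. Low doses like ours can boost release, although higher ones can cut it, and resting receptor desensitization might cover up a boost. That mechanism awaits replication, and labs differ over whether desensitization lowers the ratio at all, so I must check these cells. I'll use the spare plates chiefly for FM1-43 unloading, comparing peptide with vehicle. As backup, I'll patch both groups in 100 µM cyclothiazide, with time-matched drug-free cultures to show what this desensitization blocker does alone.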